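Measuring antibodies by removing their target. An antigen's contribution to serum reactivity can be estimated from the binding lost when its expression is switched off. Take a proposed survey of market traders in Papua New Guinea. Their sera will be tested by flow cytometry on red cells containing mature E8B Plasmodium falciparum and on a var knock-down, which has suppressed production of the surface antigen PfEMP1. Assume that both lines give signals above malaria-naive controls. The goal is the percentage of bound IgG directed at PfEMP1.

This percentage depends on how PfEMP1 is removed. In E8B, about twice as much immune IgG binds after var knock-down as after deletion of SBP1, which traffics PfEMP1 to the surface. Residual PfEMP1 is the probable, though unproven, reason. Using the knock-down alone therefore yields the smaller share.

Stain a matched SBP1 knockout alongside both lines at the same stage. Subtract uninfected-cell fluorescence and then each line's naive-serum mean, giving P for parent, K for knock-down and T for knockout. Whenever T is lower than K, report the range from (P − K)/P to (P − T)/P.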